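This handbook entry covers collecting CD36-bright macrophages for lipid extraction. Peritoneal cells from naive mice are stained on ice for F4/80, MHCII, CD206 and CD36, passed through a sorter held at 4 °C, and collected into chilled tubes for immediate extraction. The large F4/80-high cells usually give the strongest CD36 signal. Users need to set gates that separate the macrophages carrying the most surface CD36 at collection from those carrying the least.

Gate directly on the CD36 signal. That signal can mislead when it is used to forecast fatty acid uptake at 37 °C, where initially dim MHCII+CD206+ cells outperform residents and MHCII-high cells gain surface receptor within 20 minutes. Here the cells stay cold until extraction, and surface display is itself the property being selected, so ordinary gating is appropriate.

1. Block Fc receptors and use a titrated antibody, so that brightness reflects specific binding.
2. Select live, single macrophages, because dead cells and doublets can appear falsely bright.
3. Run a control containing every stain except CD36. Inspect it for each subset, since their autofluorescence can differ.
4. Draw bright and dim gates with a gap between them, which limits mixing of the fractions.
5. Rerun a little of each chilled fraction to confirm purity, and record its subset composition, because the gates will enrich different cell types.
6. Extract promptly to limit lipid degradation. Label the tubes as surface CD36-high and surface CD36-low, since that is what the sort measured.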